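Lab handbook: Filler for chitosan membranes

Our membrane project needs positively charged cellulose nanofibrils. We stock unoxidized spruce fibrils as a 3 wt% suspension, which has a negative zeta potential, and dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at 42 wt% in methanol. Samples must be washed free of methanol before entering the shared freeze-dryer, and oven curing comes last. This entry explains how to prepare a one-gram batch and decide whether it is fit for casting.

1. Mix 33 g suspension with 133 mL methanol for 30 minutes to disperse the fibrils.
2. Dilute 83 mL silane stock in 333 mL water, adjust to **pH 8** with dilute sodium hydroxide, and stir for two hours at room temperature. This setting matters most, because the traditional pH 4 can leave essentially nothing after our washes, even with excess silane.
3. Combine, restore pH 8, and stir unheated for **24 hours**. The wait probably allows enough condensation to resist washing.
4. Centrifuge and wash well with water to remove methanol and loose reagent, then freeze-dry.
5. Cure for one to three hours at 110–150 °C, starting low because no optimum is known.
6. Wash a sample with ethanol and require a positive zeta potential against a negative untreated control. Retention needs confirming for each fibril source, and it does not prove covalent attachment.
7. Check redispersed filler by electron microscopy, since this route also yields aggregates of roughly 10 µm.
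8. Cast unfilled and untreated-fibril membranes alongside, because cationic filler can worsen fuel cell performance.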